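A hasty reader of food microbiome data would call reads from the gene parE junk, since the primers were aimed at its relative, gyrB. Yet many species yield mostly parE, and deleting those reads makes them look scarce.

Retinas mislead in the opposite direction. Dissection removes some of the edge, where cells are sparse, so the remainder looks too dense. In both fields, what is discarded differs from what is kept, and that difference steers the error.

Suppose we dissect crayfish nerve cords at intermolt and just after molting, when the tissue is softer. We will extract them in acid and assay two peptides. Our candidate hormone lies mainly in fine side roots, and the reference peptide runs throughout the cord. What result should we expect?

Fine roots can be left behind like the retina's edge, but they are rich in the target, like the deleted reads. If softer roots tear more often, expect less hormone after molting and a steady reference, even without secretion.

That is a suspicion in crayfish, but the trap is known in shore crab pericardial organs. There, ecdysis-triggering hormone is concentrated in easily lost bars, and incomplete dissection can mimic about 95% depletion. An evenly spread peptide misses the loss, because a recovery control must share the target's location.

So trim the roots from some intermolt cords and see whether that reproduces the drop. Score all cords before extraction, compare only those with intact roots, and report exclusions by stage.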